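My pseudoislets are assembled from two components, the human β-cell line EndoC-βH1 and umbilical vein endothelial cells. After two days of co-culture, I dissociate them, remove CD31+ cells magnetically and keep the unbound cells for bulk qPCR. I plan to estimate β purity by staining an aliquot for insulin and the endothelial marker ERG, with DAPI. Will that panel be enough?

Yes, it will. Somatostatin earns a place in the panel when stem-cell-derived islets undergo CD26 depletion and CD49a capture, because δ cells can accompany β cells. Findings on that differ, so check by staining if you ever adopt that system. Your aggregates contain only a β line and endothelium, with no separate δ population to recover.

Go ahead with insulin and ERG. Count several hundred well-separated cells, and report insulin-positive, ERG-negative cells over all nuclei as purity. The ERG-positive share tells you how much endothelium escaped the column.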